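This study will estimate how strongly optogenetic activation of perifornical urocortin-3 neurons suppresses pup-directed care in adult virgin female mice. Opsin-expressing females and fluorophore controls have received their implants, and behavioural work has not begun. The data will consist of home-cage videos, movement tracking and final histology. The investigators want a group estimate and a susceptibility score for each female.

**Session order.** Every female will meet pups for the first time with the laser on. A single unstimulated first encounter can establish parenting that this stimulation no longer overrides, biasing the effect towards zero. We therefore exclude initial baselines, pup familiarisation and retrieval screening. We also exclude counterbalancing, which would expose half the cohort to that risk.

**Procedure.** About fifteen females per group will be habituated to the room and tether without pups. Both groups will then receive ON, OFF and ON sessions, one day apart, with identical light delivery. Two pups aged one to four days will be placed opposite the nest and removed five minutes after first snout contact. Any bite ends the test immediately.

**Outcomes.** We will record pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Non-retrievers will stay in the analysis with censored latencies.

**Primary test.** We will test the group-by-session interaction, expecting controls to improve throughout and opsin females to worsen in session three. Neither a quiet first session nor an absent overall group effect will count as failure.

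**Individual scores.** For fraction retrieved and fraction of time in the nest with pups, we will separately calculate d = OFF − second ON. Practice is removed using z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. The two z values will be averaged, with higher values indicating greater suppression.

**Checks.** We will confirm that controls improve and that locomotion, expression and fibre placement do not explain the scores. We will compare groups during OFF, because carry-over would shrink d. The score is unvalidated, so we will treat it as a trait only if it varies more among opsin females than controls and agrees with latency changes.

**Limits.** Evidence for the order effect is sparse, and acute and cumulative stimulation effects cannot be separated here.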